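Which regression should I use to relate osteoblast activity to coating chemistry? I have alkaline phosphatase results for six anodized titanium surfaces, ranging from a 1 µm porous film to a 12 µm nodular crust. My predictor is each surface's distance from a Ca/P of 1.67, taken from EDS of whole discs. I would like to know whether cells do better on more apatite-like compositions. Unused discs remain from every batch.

Your predictor comes from intact, rough coatings of very different thicknesses. Such readings can sit up to roughly 0.5 above cross-section values, by a different amount for each surface. That can scramble the order along your x-axis, whichever regression you choose.

Take diffraction patterns from the spares, then prepare polished perpendicular sections in conductive resin, preserving the outer edge. Acquire three or more separate EDS line scans per surface at 12 kV. Find where calcium and phosphorus fall into the resin and average the 2 µm just inside, omitting voids and stopping short of the titanium-rich layer. For the thinnest film, use 0.5 µm at ten points per micrometer and expect some signal mixing. Calculate mean Ca atomic percent over mean P atomic percent for each scan.

Now regress activity on distance from 1.67, with one point per surface, remembering that roughness also affects cells. Show the whole-disc version alongside it, because polishing may leach calcium salts. The section values have unproven absolute accuracy, so check them against diffraction.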